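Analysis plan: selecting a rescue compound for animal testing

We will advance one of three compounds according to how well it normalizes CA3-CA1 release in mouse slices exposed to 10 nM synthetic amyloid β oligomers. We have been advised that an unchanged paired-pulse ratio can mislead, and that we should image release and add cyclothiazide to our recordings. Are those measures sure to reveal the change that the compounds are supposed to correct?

Imaging without cyclothiazide measures release whatever the reason for a flat ratio, but cyclothiazide is not sure to reveal anything. At these synapses, low oligomer doses can increase release, with a fall in the ratio appearing only in the drug. The explanation that oligomers desensitize resting AMPA receptors is unreplicated. Laboratories differ in their results, including the drug's effect on control ratios, so we will check both effects here.

Groups. Oligomer and vehicle slices will each be tested with and without each compound, with the mouse as the unit of replication.

Primary measurement. Slices of 300 µm will be held at 35°C in ACSF with 2 mM calcium, 1 mM magnesium, 10 µM NBQX and 50 µM APV. FM1-43 at 20 µM will be present from 3 minutes before to 2 minutes after a 10 Hz train of 1,200 stimuli. Following 15–20 minutes in 0.2 mM ADVASEP-7, we will unload at 5 Hz, image every 15 seconds and fit half-lives.

Supporting measurement. In separate slices, we will take the ratio of second to first slope before and 10 minutes after adding 100 µM cyclothiazide. Pairs will be 25 ms apart at 0.067 Hz. After at least 10 stable minutes, we will apply the treatments and remeasure 30 minutes later. Time-matched solvent slices will distinguish drug effects from drift. Only if cyclothiazide raises control ratios will we consider masking by desensitization, testing whether oligomers blunt the rise.

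Selection. Standard ratios will not enter the ranking, because an ineffective compound could look normal by that measure. We expect oligomers alone to shorten the half-life, and will score rescue against the shift we actually observe. We will advance the compound that brings that shifted half-life closest to vehicle without altering unloading on its own.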